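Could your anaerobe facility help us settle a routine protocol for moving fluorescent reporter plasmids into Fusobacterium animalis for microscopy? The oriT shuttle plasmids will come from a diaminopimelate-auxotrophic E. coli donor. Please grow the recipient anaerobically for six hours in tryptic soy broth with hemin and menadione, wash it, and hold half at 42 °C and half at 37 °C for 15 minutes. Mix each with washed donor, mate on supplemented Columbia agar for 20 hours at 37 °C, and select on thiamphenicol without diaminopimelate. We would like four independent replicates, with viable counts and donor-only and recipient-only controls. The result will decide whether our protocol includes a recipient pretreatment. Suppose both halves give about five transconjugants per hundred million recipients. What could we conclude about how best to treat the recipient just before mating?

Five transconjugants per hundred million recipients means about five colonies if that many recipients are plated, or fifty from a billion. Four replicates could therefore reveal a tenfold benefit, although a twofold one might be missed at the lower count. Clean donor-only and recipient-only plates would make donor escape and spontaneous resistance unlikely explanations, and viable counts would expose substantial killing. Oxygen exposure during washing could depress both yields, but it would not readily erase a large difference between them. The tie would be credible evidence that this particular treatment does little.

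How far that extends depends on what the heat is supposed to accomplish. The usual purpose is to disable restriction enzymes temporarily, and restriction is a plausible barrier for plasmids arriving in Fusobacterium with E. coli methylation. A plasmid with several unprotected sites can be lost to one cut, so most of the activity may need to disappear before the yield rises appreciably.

The tie would not reveal whether restriction was weakened, however, or even whether it limits this strain. It therefore cannot choose the next treatment or show that untreated cells are best.

That choice has to rest on the limited experimental evidence for this species, in which a short ethanol exposure can improve transfer about fourfold even though 42 °C is ineffective. Why it works is unestablished, so it should not be assumed to act on restriction. The benefit may vary between strains, and other heat regimens remain possible, but ethanol has the better claim to be tried first.

The same four split cultures should be repeated with one half held in 12% (vol/vol) ethanol for 15 minutes and the other left untreated. Both should be washed before meeting the donor, then mated and selected as before. Viable counts on either side of the exposure will show whether the dose needs lowering, and the decision should rest on total transconjugants per starting culture. The heat result would justify omitting only that heat step, with the pretreatment line of the protocol left open until the ethanol comparison is read.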